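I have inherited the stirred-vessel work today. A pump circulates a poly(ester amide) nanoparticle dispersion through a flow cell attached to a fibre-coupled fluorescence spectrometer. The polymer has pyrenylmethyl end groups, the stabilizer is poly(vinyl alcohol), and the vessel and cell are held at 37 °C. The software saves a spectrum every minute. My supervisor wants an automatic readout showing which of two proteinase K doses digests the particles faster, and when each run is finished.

My first thought was to trigger on a drop in I_III/I_I. However, the flow cell does not change where the label sits. In intact particles of this kind it already looks water-like, around 0.61, and degradation takes it upward to roughly 0.67–0.69. A downward trigger would miss that rise and might fire on the partial decline afterward.

A fixed upper threshold will not measure progress either, because the curve can cross 0.65 going up and later return there. I need to keep the whole trace.

I will excite at 339 nm, verify that the bands are resolved, and log I(387)/I(376) minus its pre-enzyme value. My readout will be the time from dosing to the maximum, with the earlier maximum meaning faster digestion.

Those expected values come from limited cuvette work, so this rig needs checking. I will circulate enzyme-free particles, look for an immediate dosing artefact, and measure a portion hydrolysed in 2 mM NaOH for 24 hours at 37 °C.

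I cannot label the maximum “finished”, since substantial scattering remains then. For that question I will take aliquots for light scattering and mass spectrometry.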